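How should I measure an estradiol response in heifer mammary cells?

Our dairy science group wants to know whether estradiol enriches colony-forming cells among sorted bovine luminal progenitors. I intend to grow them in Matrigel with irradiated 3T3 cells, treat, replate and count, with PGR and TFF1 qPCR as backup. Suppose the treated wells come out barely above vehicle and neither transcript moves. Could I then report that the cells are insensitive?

That report could label responsive cells as insensitive. In Matrigel cultures of normal human breast luminal progenitors, irradiated 3T3 feeders almost double colony-forming frequency before any hormone is added, and estradiol brings only a small further gain. Seed those cells densely on their own and estradiol roughly doubles it.

The pattern isn't established for cattle, and even the human results vary from lab to lab. I would therefore adapt the human protocol with a direct comparison built in:

1. Polymerize 50 µL of phenol red-free, growth factor-reduced Matrigel per well of a 96-well plate.
2. From a single sort, seed 50,000 progenitors in every well. Leave your main set alone and add 200,000 feeders per well to a second set. Don't thin out the progenitors in that set, since sparse seeding may itself contribute to a weak response.
3. Culture for seven days in phenol red-free SF7 with 100 µg/mL bovine pituitary extract.
4. Change to phenol red-free SF7 with ethanol, 10 nM estradiol, or estradiol plus 500 nM fulvestrant for seven days. The antagonist tests whether any gain depends on the estrogen receptor.
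5. Dissociate, run identical colony assays, and divide colonies by epithelial cells plated. Feeders are fine at this stage.
6. Compare the sets. Masking shows up as both a higher vehicle value and a smaller estradiol fold change with feeders.

Your qPCR backup is also too narrow. Limited evidence from human gels containing feeders shows that H19 and ESR1 can go up while PGR and TFF1 do nothing. Put extra gels in estrogen-depleted medium for 48 hours, add hormone or vehicle, and try PGR, GREB1, H19 and ESR1 as a first panel. Harvest at 24 hours, and consider a day-seven sample too.

Hold off on the word "insensitive" and run the dense gels without feeders first.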